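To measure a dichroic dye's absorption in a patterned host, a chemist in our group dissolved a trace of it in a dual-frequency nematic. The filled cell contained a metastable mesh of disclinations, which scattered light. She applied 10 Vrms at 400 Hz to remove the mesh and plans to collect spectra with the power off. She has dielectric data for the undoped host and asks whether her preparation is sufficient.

Sweep down through the crossover before holding at low frequency. Strong director fluctuations there disrupt the mesh, whereas 400 Hz alone may let it partly reappear during the spectra. She should locate the doped mixture's crossover by finding where the field's aligning effect reverses. Using about 8 Vrms, she should descend from triple that frequency to half of it over tens of seconds, hold until the sample is mostly upright without lines, and disconnect. Success with this mixture is unproven, so she should repeat the cycle and look for mesh after each relaxation, including without polarizers.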